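# Tracking fibrin microemboli in rat brain

Fluorescent fibrin clots of 10-40 µm injected into the carotid of Wistar rats are undetectable in both brain vessels and parenchyma a day later, even when the injection succeeds. Timing borrowed from mice, where some clots reportedly persist for up to about a week, can leave nothing to score. Expect to find occluding clots at one hour, though this early finding rests on a single run.

The clots may dissolve in the lumen, cross the wall and then degrade, wash out, or merely lose their label. None of these explanations has been shown, so an empty section proves neither clearance nor extravasation. The contrast with mice could reflect clot preparation rather than species.

The loss is known for one type of clot. Whether it extends to other preparations, larger clots or other rat strains is not established.

Sampling over days is right for 15-25 µm polystyrene beads. Expect nearly all to be inside vessels on day one and about half to be leaving or outside by day seven. Cultured endothelial cells take up beads and fibrin differently, so do not apply these proportions to clots.

1. Prepare the particles. A workable fibrin dose is 10,000 labelled clots. For bead studies, suspend 25,000 beads of 15 µm plus 5,500 of 25 µm in 200 µl of PBS with 2% BSA. Expect such bead doses to open the blood-brain barrier and swell the injected hemisphere.

2. Add differently coloured beads to clot suspensions to verify delivery. Use as few as you can reliably find, though a dose that spares the barrier is not established.

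3. Temporarily ligate the external carotid and occipital arteries, inject the common carotid through a 29 G needle, stop the bleeding and remove the ligatures.

4. Sample fibrin at about one hour, and beads on days one, three and seven. Give fluorescent tomato lectin intravenously at 1 mg/kg five minutes before perfusion fixation, then stain sections for laminin.

5. Exclude animals with far fewer beads than expected for the dose, allowing for about one failed injection in five. Score particles as inside, leaving or outside the vessel.

Before scheduling later fibrin sampling, examine a few co-injected rats at 1 and 24 hours. If beads are missing, fix the injection. If only clots are missing at one hour, check the label and sample sooner. If clots vanish between these times, stain for fibrin to detect label loss, and sample early. If they persist, extend the time course.

If you cannot run this check, sample fibrin within the first hour and use beads to follow extravasation over days.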